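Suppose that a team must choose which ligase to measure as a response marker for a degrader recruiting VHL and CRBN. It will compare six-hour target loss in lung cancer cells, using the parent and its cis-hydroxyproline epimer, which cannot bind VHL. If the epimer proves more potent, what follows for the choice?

One of two routes is being judged by their shared endpoint, which the other can preserve. In the same way, a lipid anchor keeps a lamin protein at the nuclear rim despite faulty assembly.

Here CRBN preserves degradation, so the team might wrongly drop VHL as a marker. Redundancy alone would not explain a stronger epimer. Limited evidence indicates that an epimer can win even when VHL contributes substantially, probably by attaining higher intracellular exposure.

VHL therefore remains a candidate. Measure its contribution with the unchanged parent in matched wild-type and VHL-knockout cells. Then determine both compounds' IC50 values for CRBN engagement in live and lysed cells. Equal lysed values with a lower live value for the epimer would suggest that exposure distorted the original comparison.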